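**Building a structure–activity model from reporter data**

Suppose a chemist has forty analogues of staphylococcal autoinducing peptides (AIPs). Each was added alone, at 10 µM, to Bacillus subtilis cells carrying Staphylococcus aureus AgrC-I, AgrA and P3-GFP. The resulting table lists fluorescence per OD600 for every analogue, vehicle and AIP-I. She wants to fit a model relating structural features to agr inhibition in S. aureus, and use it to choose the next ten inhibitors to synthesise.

Assign the training labels from competition assays, checked in S. aureus, before fitting anything. The existing table describes behaviour in B. subtilis, where some native inhibitors activate when given alone. AIP-III is one, reaching about 70% of the AIP-I response. Because close analogues can do likewise, a model trained on this table could learn to avoid an entire family of useful inhibitors.

Begin by expressing each blank-corrected value as (sample − vehicle)/(AIP-I − vehicle), retaining negative scores. Inspect the denominator, since basal AgrA activity can leave AIP-I at only about twice vehicle. Such compressed fold changes cannot stand in for native effect sizes.

Next, titrate every analogue against a fixed concentration of AIP-I, with AIP-II and AIP-III as references. Label compounds that raise fluorescence alone but reduce it in competition as partial agonists in this host, and retain them as inhibitor candidates. Take rankings from the curves.

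Finally, test those partial agonists and the leading members of each family in an S. aureus reporter. Where the hosts disagree, give the model the native result.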